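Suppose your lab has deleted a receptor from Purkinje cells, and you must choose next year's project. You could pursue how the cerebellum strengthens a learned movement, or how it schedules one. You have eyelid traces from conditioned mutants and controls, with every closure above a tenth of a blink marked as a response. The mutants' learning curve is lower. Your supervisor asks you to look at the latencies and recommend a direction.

Before you bet a year on those latencies, ask what got marked. Eyelids fidget, and some fidgets exceed a tenth of a blink. In a good learner, real responses swamp them. In a poor learner, they are a sizable share of the data, and because they fall anywhere, they pull average onset and peak toward the center of your window. A mouse with only a strength problem now seems to have a scheduling problem.

So take the trials with no puff and a flat baseline, and graph size against latency for each genotype. Do the oddly timed events all sit near the bottom?

Next, and this matters most, compare blinks of equal size. Model onset, then peak, on genotype, session and each trial's uncentered amplitude, with random intercepts for mouse and for session within mouse. This works only where the genotypes overlap in size. Check it by raising the threshold above the fidgets, choosing the level blind.

If large, comparable blinks are still mistimed, you have grounds for the scheduling project. If the gap closes, strength is the better-supported choice. Keep the unadjusted estimate in view, though, because one receptor could affect both.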